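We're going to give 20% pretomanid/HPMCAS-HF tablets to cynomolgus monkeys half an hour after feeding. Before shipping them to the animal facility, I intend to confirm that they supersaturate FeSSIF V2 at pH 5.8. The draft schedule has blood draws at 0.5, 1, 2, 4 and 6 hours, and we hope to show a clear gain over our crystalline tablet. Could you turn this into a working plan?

A single run at pH 5.8 is the normal check, and it will flatter these tablets. At pH 5.0–5.5 they manage only about crystalline solubility, and fed cynomolgus intestines reportedly span pH 5–6.

Before shipping, run both tablets in FeSSIF V2 at pH 5.0 and 5.8, using 30 mg of drug per 150 mL and paddles at 75 rpm and 37 °C. Divide dissolved concentrations by crystalline solubility, measured after stirring excess crystals in the medium for 48 hours at 37 °C and ultracentrifuging. When only the dispersion loses rate or plateau, fill in pH 5.5 and 6.0 and look for crystals in its residue. If it holds, try a long, gently stirred gastric stage.

Change the animal schedule too. Whether or not pH is responsible, a meal tends to cut this dispersion's exposure by roughly 30% and postpones its peak by many hours, with large differences between animals. Exposure from crystalline drug rises by about half. Dose matched tablets both fed and fasted, and add draws at 8, 12 and 24 hours.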